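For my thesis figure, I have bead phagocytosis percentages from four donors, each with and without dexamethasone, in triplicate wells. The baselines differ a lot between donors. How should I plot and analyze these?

Plot each donor as a pair of connected points and run a paired t-test on the donor means. Your n is four, because the triplicates are technical replicates, and pairing takes care of the different baselines.

1. Average the three wells for each donor and condition, leaving eight values.

2. Put control and dexamethasone on the x-axis and percent bead-positive cells on the y-axis, starting at zero. Give each donor its own color and connecting line. Individual wells can sit faintly behind the means.

3. Choose the analysis scale before testing. With widely varying baselines, a proportional effect is usually more plausible, so I'd run a two-tailed paired test on the logged means, which Prism calls a ratio paired t-test. Use untransformed values if percentage-point change is what matters biologically, or logits if values approach 100%.

4. Add a second panel showing each donor's treated-to-control ratio on a log axis, with the geometric mean, its 95% confidence interval and a reference line at one.

5. Report the effect size, interval, exact p-value and how many donors moved in the same direction. The legend could read, "Each point is the mean of three wells, and lines connect the same donor (n = 4)."

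Avoid treating the twelve wells per condition as independent, or setting every control to 100% and running an unpaired test. A Wilcoxon signed-rank test won't help either, since its smallest possible two-sided p-value with four pairs is 0.125. A mixed model with donor and donor-by-treatment random effects is an option if wells are missing, but adds little for balanced data.

With four donors, a real effect can easily miss significance, so describe a wide interval that includes no change as inconclusive. If you can add donors, fix the number in advance. They will buy you much more than extra wells.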